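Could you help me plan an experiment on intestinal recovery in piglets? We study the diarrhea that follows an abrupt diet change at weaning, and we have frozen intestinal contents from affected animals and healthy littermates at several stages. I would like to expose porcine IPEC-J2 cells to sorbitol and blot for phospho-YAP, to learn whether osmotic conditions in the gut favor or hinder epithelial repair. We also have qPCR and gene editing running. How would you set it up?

Let your piglet samples set the dose, because YAP can respond in opposite directions to mild and strong hyperosmolarity. The standard 0.2 to 0.5 M sorbitol activates LATS and increases inhibitory phosphorylation. Around 0.1 M, phosphorylation decreases and target genes are induced. Mouse colon recovering from DSS experiences only that milder rise, so standard doses misrepresent it, and they could misrepresent your piglets too.

1. Spin down the contents and read the fluid on an osmometer at each stage. Affected minus healthy osmolality, in mOsm/kg, approximately gives the sorbitol to add, in mM. If there is no rise, added sorbitol does not model that stage.

2. Prepare 1 M sorbitol in normal medium. For a difference near 100 mOsm/kg, pipette 222 µL into a well holding 2 mL. Give control wells 222 µL of medium alone, and lyse after 20 minutes.

3. Confirm that your antibodies recognize pig YAP, then normalize the sites equivalent to human S127 and S381 to total YAP. Both should drop under mild stress. Look for increased CTGF and CYR61 transcripts in parallel wells. Do not strengthen a weak signal with extra sorbitol, since that may reverse it.

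4. Run 0, 0.05, 0.1, 0.2 and 0.4 M with density and timing fixed. The top dose should raise phosphorylation, providing a contrast. The turning point is unmapped but probably falls between 0.1 and 0.2 M. Explore exposure time afterward.

5. Knock out OXSR1, which acts downstream of WNK to restrain Hippo kinases through RhoB and F-actin. This should abolish the drop and the transcript increase. NLK knockdown should preserve the drop, although NLK can drive transient nuclear entry at high doses.

Evidence for the mild response is slim, comes from transformed human lines, and is mixed across labs, so rely on your own replicated dose series. Agreement with the piglet measurements would still leave the link in animals correlative.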